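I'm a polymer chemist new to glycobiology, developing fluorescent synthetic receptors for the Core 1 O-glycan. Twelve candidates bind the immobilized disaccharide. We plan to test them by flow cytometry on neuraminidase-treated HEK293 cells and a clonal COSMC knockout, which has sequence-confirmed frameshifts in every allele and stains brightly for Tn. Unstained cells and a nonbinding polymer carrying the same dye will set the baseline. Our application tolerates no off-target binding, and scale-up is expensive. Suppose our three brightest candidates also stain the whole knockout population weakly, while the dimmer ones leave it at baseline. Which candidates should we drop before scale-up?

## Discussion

The tempting reading is that the three bright candidates bind something they shouldn't. Leftover wild-type cells would give a bright subpopulation, so a uniform shift in a sequenced clone argues against them. Your matched polymer makes dye stickiness unlikely too. But the dim candidates haven't passed an equal test, since the same proportional staining of the knockout could fall below your detection limit.

Next I'd ask whether this knockout really has no Core 1. COSMC is the chaperone for the enzyme that makes it, T-synthase, whose own gene, C1GALT1, remains intact. If a little enzyme folds unaided, every cell could carry a trace of Core 1, which neuraminidase would expose. Frameshifts can't exclude that, and bright Tn staining shows only that many chains remain unextended. Adsorbed serum glycoproteins could contribute some real Core 1 as well. Either way, your most sensitive receptors would give just the pattern you describe.

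True cross-reactivity is still possible. The knockout displays far more Tn than the parent, and some glycolipids end in the same two sugars with a different anomeric attachment. Weak staining alone can't separate those possibilities from correct recognition of scarce target. I can't say that residual Core 1 is the cause, but I'm confident this comparison could make you discard your best receptors.

I would drop none yet. Before paying for scale-up, retest them on a neuraminidase-treated C1GALT1 knockout grown without serum, alongside the parent and COSMC cells handled identically. That line keeps the abundant Tn and the glycolipids while removing the enzyme itself. Adjust concentrations to give comparable parental signals, so that dimness can't pass for selectivity. Drop whichever candidates still stain the C1GALT1 knockout, and advance the brightest of those that leave it at baseline.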